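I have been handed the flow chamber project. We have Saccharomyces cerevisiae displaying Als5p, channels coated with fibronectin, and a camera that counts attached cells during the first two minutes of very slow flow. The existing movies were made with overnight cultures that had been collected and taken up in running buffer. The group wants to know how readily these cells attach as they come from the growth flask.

Als5p responds to force, so I need to consider everything upstream of the channel. One pelleting with gentle resuspension can raise bead binding by roughly 70%, without vortexing. I don't know the size under flow, so I will check.

I will grow cells in buffered medium, use that medium as running fluid, and load the culture slowly, keeping flow rate and timing fixed. If running buffer proves essential, I will first rehearse the transfer using the culture's own medium, and adopt it only if attachment matches that of cells never centrifuged.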